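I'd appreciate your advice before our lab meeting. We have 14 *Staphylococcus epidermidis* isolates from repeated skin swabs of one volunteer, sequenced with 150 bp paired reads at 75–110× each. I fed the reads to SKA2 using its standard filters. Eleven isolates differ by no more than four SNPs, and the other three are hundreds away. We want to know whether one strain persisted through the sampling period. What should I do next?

Go ahead with the distances you have. The standard minimum k-mer count of 5 hides real SNPs when depth drops below roughly 30×, but your shallowest isolate has 75×. Genuine k-mers will comfortably clear that filter, so it can stay as it is.

Export an alignment with `ska align`, build a tree, and label the tips with swab dates. If the eleven similar isolates span the sampling period, that supports persistence of one strain, with the other three falling outside it. Include the depths and settings when you present the result.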